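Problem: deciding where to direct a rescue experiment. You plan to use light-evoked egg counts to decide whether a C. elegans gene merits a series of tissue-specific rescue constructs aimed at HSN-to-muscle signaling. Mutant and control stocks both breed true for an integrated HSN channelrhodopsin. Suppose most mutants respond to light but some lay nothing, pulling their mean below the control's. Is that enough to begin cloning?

Not yet. With the integrant wzIs30, bench impressions rather than counts show that some homozygotes develop abnormal HSNs, while heterozygotes look normal. Other insertions are untested. Sharing a transgene cancels such damage only if both backgrounds are equally susceptible, so your nonresponders could reflect development. Mate transgenic males to nontransgenic hermaphrodites, both homozygous for lite-1 and, for mutants, your allele. Assay fresh marker-positive daughters and inspect HSNs in unselected ones, replacing the transgene if it leaves them abnormal. Begin cloning if the deficit persists with normal-looking HSNs.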